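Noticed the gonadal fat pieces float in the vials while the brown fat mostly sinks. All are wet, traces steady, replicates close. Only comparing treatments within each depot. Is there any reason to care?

No, that's just what healthy pieces should do. Gonadal fat is mostly lipid, so it is less dense than the medium, whereas brown fat contains more water and protein and often sinks. The occasional brown fat floater is usually a little richer in lipid or carries some attached white fat.

Position in the vial can affect oxygen supply, since floating pieces sit closer to the headspace, but that largely cancels out when you compare treatments within a depot. With wet tissue, steady traces and close replicates, you have no sign of a problem.

Keep piece size and fill volume consistent and carry on, without adding meshes or weights. When loading, just check that each floater is in the medium rather than stuck to the wall above it.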